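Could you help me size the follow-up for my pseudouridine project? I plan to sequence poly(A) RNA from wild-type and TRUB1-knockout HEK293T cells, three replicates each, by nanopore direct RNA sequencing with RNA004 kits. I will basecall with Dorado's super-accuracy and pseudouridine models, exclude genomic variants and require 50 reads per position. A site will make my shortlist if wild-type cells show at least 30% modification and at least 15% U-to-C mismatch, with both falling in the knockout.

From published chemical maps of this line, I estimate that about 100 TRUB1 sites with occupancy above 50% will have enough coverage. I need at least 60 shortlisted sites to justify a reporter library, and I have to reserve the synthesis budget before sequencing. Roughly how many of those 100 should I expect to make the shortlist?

Your 100 sites were measured chemically, but your shortlist asks for two nanopore signals that draw on the same reads. A pseudouridine basecalled as C counts toward mismatch, while the modification model only scores positions called as U. Each modified molecule can therefore support one threshold or the other, and strong mismatch removes the very reads that the model needs.

Take a site with 60% occupancy and 100 reads. If a tenth of the modified molecules are called C, you get 6% mismatch and fail. If four fifths are called C, you get 48% mismatch, but only 12 modified reads remain among the 52 called U. That is 23% modification, so you fail again. Even with a perfect modification model, this site passes only when about 25 to 70% of its modified molecules are miscalled. The window widens at higher occupancy, but narrows with missed modification calls, or if you divide by all reads.

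You might hope that a hundred sites would scatter across that window. However, TRUB1 favors a shared GUUCN context, and miscalling depends heavily on neighboring bases, so your sites are likely to pass or fail together. Mismatch rates from older chemistry or another basecaller would not tell you which way they will go. An accurate caller could read most of them as U, while a strong signal disturbance in that motif could turn most into C.

The other losses worry me less. You have already allowed for coverage, and variant filtering plus the knockout should remove inherited differences and ordinary sequence errors. Sampling noise at 50 reads will cost some borderline sites, but deeper sequencing cannot move a site whose true rates lie outside the window.

For budgeting, I would expect roughly 20 to 30 of the 100, with single figures quite possible. That number is a loose judgment, though I am fairly confident that you should not count on 60 under this rule.

So don't commit the synthesis budget on the present criteria. Change the shortlist to accept either signal, provided it falls reproducibly in the knockout, which gives you a much better prospect of 60. Before reserving the money, run your exact Dorado version on existing RNA004 reads from this line and count how many of the mapped sites clear either threshold.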